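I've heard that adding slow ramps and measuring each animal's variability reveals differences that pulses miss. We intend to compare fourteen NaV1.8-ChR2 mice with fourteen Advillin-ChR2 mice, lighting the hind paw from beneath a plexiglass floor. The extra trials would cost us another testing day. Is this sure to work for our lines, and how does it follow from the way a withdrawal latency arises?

For this pair, expect it to work. The contrast is established with 15 s ramps through plexiglass: NaV1.8-ChR2 mice withdraw early and consistently, while Advillin-ChR2 mice withdraw much later on some trials.

Start with what a latency measures, which is the time until light-driven activity triggers a movement. A pulse synchronizes spikes. A ramp recruits them less synchronously, while ChR2 desensitizes in the sustained light. The neural inputs therefore differ, and agreement under one implies nothing certain about the other.

This reasoning does not establish why the lines diverge. Touch afferents may inhibit nociceptive transmission, or different light sensitivity may leave one line hovering near threshold. The test is useful under either explanation.

Next, split the spread in latency into differences between mice and differences between one mouse's trials. The ramp spread is mostly the second kind, which averaging discards. To retain it, calculate each mouse's coefficient of variation, CV = standard deviation / mean.

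Book the extra day. Give seven 15 s ramps per mouse alongside your 100 ms pulses, and compare the fourteen medians and fourteen CVs per line under each waveform.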